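How far can you trust the word "specific"? A fly driver meant to activate brain neurons can raise sleep and then lower it. The fall looks like compensation, but probably comes from nerve cord cells that the driver also reaches.

Likewise, the mouse line Ucp1-CreERT2 seems confined to brown fat when likely organs are tested in bulk. A wider fluorescent survey reveals activity in the brain's choroid plexus. Each reputation depends on where people looked.

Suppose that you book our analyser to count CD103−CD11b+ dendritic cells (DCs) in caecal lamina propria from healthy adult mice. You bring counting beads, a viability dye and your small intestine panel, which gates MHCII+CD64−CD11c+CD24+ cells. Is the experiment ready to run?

You are carrying a definition into new territory, where other lineages may meet it and be counted. Your gate corresponds to the driver, and the caecum to the unexamined site, so we suspect an overcount.

In neighbouring colon, about 30% of this gate's CD103−CD11b+ fraction is CD14+, a mixture of DCs and macrophages lacking CD64, F4/80, CD88 and CX3CR1. CD64 exclusion retains the macrophages, and CD14 exclusion loses real DCs.

We can't assume that caecum matches, so run a pilot with CD14 and CD26 in separate channels and colon alongside. Provisionally count both CD26+ populations as DCs. Sort any CD14+CD26− cells: if they are macrophages, they should be vacuolated and readily ingest zymosan.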